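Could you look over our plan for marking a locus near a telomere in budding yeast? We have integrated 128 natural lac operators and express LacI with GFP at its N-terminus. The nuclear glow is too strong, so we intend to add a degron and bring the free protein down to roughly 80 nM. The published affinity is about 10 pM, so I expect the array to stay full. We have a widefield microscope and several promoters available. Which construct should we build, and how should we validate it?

Leave out the degron and lower the glow by expressing stable protein from a weak promoter. Degradation removes bound molecules too, so Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, degradation and association. For a slowly dissociating protein like LacI, this extra off-rate can make spots more than tenfold dimmer at the same free concentration. Exposure is a poor remedy, since a spot r times dimmer needs about r² times as much when background shot noise dominates.

Next, move GFP to the C-terminus, away from the DNA-binding domain, and use symmetric operators. Expect a severalfold gain from each below saturation. Excluding nucleosomes helps much less and can wait.

The in vitro affinity can greatly overstate binding in cells, so measure your own curve.

1. Image a range of expression levels with identical settings, including unlabelled cells to correct for autofluorescence. Keep each protein variant separate.
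2. In each cell, integrate the background-subtracted spot intensity and the intensity of a surrounding nuclear ring.
3. Find the plateau where the spot stops brightening as background rises. Assume two molecules per operator, giving N = 256.
4. Calculate free concentration as C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every cell is saturated, report only an upper bound on Kd,app.
6. Choose the lowest expression that comes near saturation.

Confirm that the plateau scales with operator number and that your concentrations agree with tagged proteins of known abundance. An incompletely filled plateau inflates the estimated Kd.

The evidence for the degron penalty comes from one degron, which might also interfere with binding directly. If you do build that version, measure its brightness ratio at matched background instead of calculating it from half-life.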